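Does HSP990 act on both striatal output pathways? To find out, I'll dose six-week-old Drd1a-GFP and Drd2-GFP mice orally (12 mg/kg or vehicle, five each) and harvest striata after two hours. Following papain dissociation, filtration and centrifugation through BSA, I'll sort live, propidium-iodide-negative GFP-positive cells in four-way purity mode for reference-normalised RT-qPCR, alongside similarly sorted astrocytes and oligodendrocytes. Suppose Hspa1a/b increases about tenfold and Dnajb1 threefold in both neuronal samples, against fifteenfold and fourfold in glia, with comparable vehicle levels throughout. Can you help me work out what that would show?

If I imagine this conclusion turning out wrong, the step I'd suspect first is the sort, since glial cells or fragments could travel with GFP-positive neurons without the vehicle controls revealing it. How much would it take? With comparable baselines, unresponsive neurons mixed with glia induced fifteenfold would read tenfold only if about 9/14, or 64%, of the RNA were glial. Dnajb1 gives a similar requirement of two thirds. After filtration, debris removal and purity-mode sorting, I'd expect a far smaller share, and even 10% would produce only about 2.4-fold for Hspa1a/b. Contamination can't reasonably explain the result.

My next suspect is warm papain digestion, which can itself induce heat shock genes. Vehicle cells go through the same digestion, though, so that shared stress cannot create the difference. The drug could amplify the response to dissociation, but that would still be a drug effect in those cells, and two hours is enough for a brain-penetrant HSP90 inhibitor to activate HSF1 and raise these transcripts before harvest. This might affect the exact fold change, but is unlikely to alter the conclusion.

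Finally, I ask whether the reporters represent the two pathways. Drd2-GFP also labels some cholinergic interneurons, and a few projection neurons express both receptors. These are small minorities, which would need an implausibly large private response to lift a whole sample tenfold.

I would read your result as showing that oral HSP990 induces the heat shock transcriptional response in both direct-pathway (D1) and indirect-pathway (D2) striatal neurons, to a similar degree at 12 mg/kg and two hours. Astrocytes and oligodendrocytes respond too, apparently somewhat more strongly. So yes, it acts on both output populations at the mRNA level, while chaperone protein levels and pathway function would be separate questions.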